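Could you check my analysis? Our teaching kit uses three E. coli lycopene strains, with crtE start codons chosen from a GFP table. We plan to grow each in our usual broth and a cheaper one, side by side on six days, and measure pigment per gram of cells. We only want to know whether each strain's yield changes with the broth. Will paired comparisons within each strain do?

Day-to-day drift is the usual worry, but running the broths side by side covers it.

I paused at the GFP table, because a reference value can misdescribe material unlike its source. Using pure poly(lactic acid)'s crystal rules on a plasticized blend, for instance, overstates its crystallinity. Likewise, start codons can differ severalfold in strength and reorder on a new gene, which is why tuning calls for randomizing and screening on that gene. Your strains may well be out of their advertised order.

That can only spoil a conclusion that uses the advertised strengths, and yours compares each strain with itself. Whatever its codon really does, the difference between broths is the one that your kit will experience. Go ahead: calculate the six daily differences for each strain, and report their mean with a confidence interval.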